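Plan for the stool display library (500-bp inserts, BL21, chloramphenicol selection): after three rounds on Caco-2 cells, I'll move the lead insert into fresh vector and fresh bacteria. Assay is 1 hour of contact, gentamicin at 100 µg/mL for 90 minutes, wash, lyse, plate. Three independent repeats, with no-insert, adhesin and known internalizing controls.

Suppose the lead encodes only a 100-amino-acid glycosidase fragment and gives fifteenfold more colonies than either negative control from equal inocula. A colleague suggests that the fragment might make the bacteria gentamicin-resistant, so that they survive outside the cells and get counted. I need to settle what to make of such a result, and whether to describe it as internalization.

I'll start with what resistance would have to achieve. Gentamicin normally inhibits E. coli at roughly 1 µg/mL, so 100 µg/mL is about a hundredfold excess, and the bacteria will not appreciably deplete it. A two- or fourfold shift in susceptibility would still leave them heavily overdosed for 90 minutes. High-level resistance generally needs a drug-modifying enzyme or ribosomal methylase, typically about 150 to 300 residues long and working in the cytoplasm. A displayed 100-residue glycosidase fragment is a very poor candidate, and chloramphenicol resistance gives no cross-protection. Fresh vector and bacteria also leave behind any resistance mutations selected during panning.

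Could stickiness alone leave more survivors outside the cells? It would have to retain or shelter about fifteen times as many as the adhesin control does. That control already measures survival through attachment, and an hour is little time to build a protective biofilm, so I find this unlikely too.

I would therefore describe the result as fragment-promoted internalization into Caco-2 cells, measured by gentamicin protection, assuming the positive control behaves. A cell-free gentamicin kill comparison would answer the colleague cheaply, but I expect equal killing. The result would not establish the entry route or the native protein's role.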